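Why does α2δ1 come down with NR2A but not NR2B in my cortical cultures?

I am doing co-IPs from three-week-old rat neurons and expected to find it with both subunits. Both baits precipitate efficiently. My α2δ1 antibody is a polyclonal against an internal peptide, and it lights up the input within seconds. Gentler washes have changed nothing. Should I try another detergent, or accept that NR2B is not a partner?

Change the detecting antibody first, because α2δ1 may already be in your NR2B lane. Different subunits may carry differently modified forms, and an internal antibody can be nearly blind to one, even after SDS-PAGE. Bright input only tells you that some form is recognized.

Make an α2 N-terminal antibody your primary readout and confirm with anti-δ1. Give each antibody its own blot of the same reduced eluates, with input and control IgG, and add an NR1 pull-down. Gradient gels and 0.2 µm PVDF help keep the little δ1 chain. If both probes consistently show more in NR2B than in IgG, NR2B is associated regardless of your polyclonal. If all probes stay empty, write "no detectable association."

This behavior is not widely documented, and the glycosylation explanation is a hypothesis. To explore it, treat part of each denatured precipitate with PNGase F beside a mock digest, then use both α2 antibodies. A drop from 140–150 kDa to about 100 kDa proves only glycosylation. Recovery of the missing band would support masking. Digestion may not restore it, so you still need the extra antibodies.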